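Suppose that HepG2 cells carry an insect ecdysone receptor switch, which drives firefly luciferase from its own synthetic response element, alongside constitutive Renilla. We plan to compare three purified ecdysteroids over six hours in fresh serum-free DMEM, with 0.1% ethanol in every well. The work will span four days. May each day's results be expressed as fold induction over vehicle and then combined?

Unequal seeding between days is the usual worry, but the Renilla signal corrects for it. A subtler question arises whenever a receptor is tested in a nutrient mixture, because a mixture that activates it will inflate the control and diminish every ratio. Aryl hydrocarbon receptor reporters in these very cells can read 200–300 times higher in dark-stored DMEM than in saline, and 10% fetal bovine serum suppresses this erratically. Their short exposures belong in buffered saline or pure adult human serum, a choice that can itself reorder agonists.

For that to happen, however, the medium must hold an activator of the receptor being read. This switch responds to insect moulting steroids and their mimics, and DMEM's defined recipe includes none. The vehicle wells are therefore untreated. Dose in DMEM as planned, divide each firefly-to-Renilla ratio by that day's vehicle mean, and combine the four days as independent replicates.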